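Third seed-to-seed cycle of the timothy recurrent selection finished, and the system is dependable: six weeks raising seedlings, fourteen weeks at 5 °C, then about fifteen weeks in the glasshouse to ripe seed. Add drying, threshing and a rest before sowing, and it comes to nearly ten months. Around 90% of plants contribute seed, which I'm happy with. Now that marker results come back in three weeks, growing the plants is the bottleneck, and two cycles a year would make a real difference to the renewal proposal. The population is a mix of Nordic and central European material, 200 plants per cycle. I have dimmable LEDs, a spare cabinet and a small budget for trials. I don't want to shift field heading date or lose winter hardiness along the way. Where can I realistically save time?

The chilling is your best target. Much timothy flowers under long days without cold, and even northern genotypes that need it at 16 hours may head without it at 20. Two cycles means 26 weeks each, which requires dropping nearly all of it.

1. Trial 0, 3 and 6 weeks of cold against your usual 14, using ramets of about 30 genotypes covering both origins. Use the long days below, since your Nordic plants may not all respond. Record heading, heads per plant and seed yield by origin. Stems alone can mislead, as unchilled northern plants often elongate without flowering.
2. Force at about 20 °C with 20 to 22 hours of light at 300 to 400 µmol per square metre per second. Include some far-red if your LEDs lack it. This may save two or three weeks, besides any chilling it replaces.
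3. Cut seed handling from about eight weeks to three or four. Dry promptly and test fresh seed with 0.2% potassium nitrate, light and alternating 15/25 °C, adding a week's prechill if needed.
4. Sample for markers by week three, so results arrive before forcing.

Six weeks raising, thirteen forcing and four handling leaves three for cold. The risk is selecting against Nordic types, so keep your 90% participation, take equal seed per mother, and compare heading and freezing tolerance with remnant seed.

If the Nordic plants need six to eight weeks of cold, you still get about five cycles in three years, which is what I would promise until the trial is done.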